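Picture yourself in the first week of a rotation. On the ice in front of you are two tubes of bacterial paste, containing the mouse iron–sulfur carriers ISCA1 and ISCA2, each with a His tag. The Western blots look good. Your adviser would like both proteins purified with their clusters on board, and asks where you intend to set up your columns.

You probably said the glovebox. ISCA2 is happy there, but ISCA1 can precipitate, while in air it can stay soluble, almost full of transferable [2Fe–2S]. Labs disagree, so test it by splitting each pellet between atmospheres. Look at the spectra first, because oxygen can change a cluster's type or attachment site and leave the protein loaded. Different spectra send you to the glovebox. Matching spectra let you pick whichever route recovers more soluble, loaded protein. If only air works, verify the cluster independently, say by whole-cell Mössbauer. Either way, you assay transfer anaerobically.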